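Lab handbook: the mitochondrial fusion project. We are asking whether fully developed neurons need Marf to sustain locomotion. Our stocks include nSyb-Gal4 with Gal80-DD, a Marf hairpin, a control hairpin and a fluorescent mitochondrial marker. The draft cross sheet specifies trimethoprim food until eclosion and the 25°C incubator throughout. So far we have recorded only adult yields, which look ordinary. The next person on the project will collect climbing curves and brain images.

The 25°C entry needs correcting. At that temperature the stabilized repressor only partly restrains nSyb-Gal4, so Marf could be depleted well before adulthood despite ordinary yields.

1. Mix trimethoprim into 50°C food at 0.29 g/L (1 mM), because Gal80-DD is degraded without it.
2. Keep both hairpin crosses on this food at 18°C through pupation, allowing three weeks. This is the critical step, because drug and cold together repress far better than either alone.
3. Collect fresh adults onto plain food at 25°C to release Gal4.
4. Run climbing on day 1, then weekly, with at least five vials of 10–15 males per genotype. Weakness at the outset points to developmental knockdown.
5. Score mitochondrial fragmentation in larvae from all four drug and temperature combinations, then in day-1 and aged brains. Use an antibody stain, since a Gal4-driven marker will be repressed. RNAi can act even when reporters show nothing.
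6. Stain the reporter on days 1 and 7 to establish induction.
7. Pilot before scaling up, because few lines have been tried and some early knockdown may survive.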